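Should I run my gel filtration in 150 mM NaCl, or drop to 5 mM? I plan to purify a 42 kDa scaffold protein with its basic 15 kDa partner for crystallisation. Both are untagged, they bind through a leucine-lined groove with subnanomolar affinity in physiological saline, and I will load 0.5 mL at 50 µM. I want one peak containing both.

**Best answer:** You are asking a reversible association to outlast a separation, and preparative steps often remove whatever is loosely held. Even mild detergent, left in staining buffers, can strip a membrane protein from older Toxoplasma cysts.

On a column, that kind of loss needs a contact weak enough to fail on dilution. Pairs held by opposite charges are vulnerable because salt screens their attraction, and some survive only near 5 mM NaCl. Your groove is hydrophobic, however, and binds tightly in saline. Even diluted tenfold, your proteins will be thousands of times above their dissociation constant.

Use 150 mM NaCl in your usual buffer. Mix in about a twofold molar excess of the smaller partner, incubate on ice and inject. Run the fractions on SDS-PAGE, and pool those containing both proteins.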